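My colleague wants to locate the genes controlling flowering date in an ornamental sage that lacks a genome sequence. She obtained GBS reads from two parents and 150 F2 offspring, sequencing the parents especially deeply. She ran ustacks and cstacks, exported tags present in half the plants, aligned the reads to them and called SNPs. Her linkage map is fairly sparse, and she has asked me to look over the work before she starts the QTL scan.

The scan can miss QTL wherever markers are lacking, and two steps here may have removed good markers. First, cstacks can drop most shared tags without reporting a problem, particularly at high depth. Second, any parental alleles exported as separate tags will each capture their own reads, so the segregating SNP disappears.

I recommend rebuilding the reference first. She should label every ustacks consensus by plant and locus, pool them in a FASTQ with constant high qualities, and run ustacks again. It needs `-m 1`, as the inputs are finished loci, and `-M 2 -N 4` is a reasonable start for divergent parents. After selecting clusters seen in half the plants, she should compare them with blastn and retain one per group at 98% identity or above. Bowtie 2 and GATK can then supply genotypes, with roughly eight reads required for each.

The benefit is established for few species, so she should check that the new reference recovers nearly all her old tags and compare marker counts. She can then remake the map and scan it.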